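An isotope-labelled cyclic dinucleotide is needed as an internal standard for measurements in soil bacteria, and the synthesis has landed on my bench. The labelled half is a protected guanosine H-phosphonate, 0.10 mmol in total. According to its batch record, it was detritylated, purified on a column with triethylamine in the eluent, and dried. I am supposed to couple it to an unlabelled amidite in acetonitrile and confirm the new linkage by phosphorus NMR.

The triethylamine in that eluent means I have a triethylammonium salt, rather than the crude mixture that normally goes straight from detritylation into coupling. It may hardly dissolve in acetonitrile, and piling on activator would not help. I should recreate that crude mixture, assuming the protecting groups can stand another acid exposure.

For the whole batch, the recipe is 1.2 mL of dichloromethane, 18 µL of water and 1.2 mL of 6% dichloroacetic acid in dichloromethane, stirred for ten minutes and followed by 146 µL of pyridine. After evaporation and three rounds of drying from anhydrous acetonitrile, it goes forward without extraction or another column.

My checkpoint is complete dissolution in 0.25 mL of dry acetonitrile. If that passes, I add 0.13 mmol of amidite in 0.75 mL and stir for ten minutes. Leftover pyridinium dichloroacetate probably does the activating, so I add no other activator. Before oxidation, signals should appear around 140 ppm and 0–6 ppm.

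The dissolved species is uncertain and the generality unproven, so I will rehearse with unlabelled material first.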